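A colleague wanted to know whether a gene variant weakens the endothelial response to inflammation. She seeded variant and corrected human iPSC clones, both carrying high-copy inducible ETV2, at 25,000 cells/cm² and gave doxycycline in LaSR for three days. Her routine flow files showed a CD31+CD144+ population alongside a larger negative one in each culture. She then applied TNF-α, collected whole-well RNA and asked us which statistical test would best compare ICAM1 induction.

The cultures need remaking before any test is useful. Most of the sampled cells were not endothelial, so a difference in composition could pass for an effect of genotype.

The likeliest cause is LaSR. Despite its usefulness in mesoderm-based protocols, it may leave only about a third of an ETV2-induced culture endothelial, while plain DMEM/F12 can deliver over nine tenths. Insulin, present in LaSR's base, appears to be part of the reason.

She should seed 100,000–300,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. Next day, the nearly confluent sheets should receive insulin-free DMEM/F12 with nothing except 1 µg/mL doxycycline, for three days. Some cells will be lost. She can regain them on collagen IV, replating about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Not every laboratory sees this benefit, so she should check both media with both clones. The TNF-α experiment can follow once flow shows similarly high purity. Staying with LaSR would mean sorting first.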